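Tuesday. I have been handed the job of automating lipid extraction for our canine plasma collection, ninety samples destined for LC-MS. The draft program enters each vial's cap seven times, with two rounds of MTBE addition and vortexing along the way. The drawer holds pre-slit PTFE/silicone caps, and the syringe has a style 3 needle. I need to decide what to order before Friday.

Seven entries will tear the PTFE, and the slit already exposes silicone. Vortexed MTBE would carry polysiloxanes straight into my extracts. I want solid PTFE discs with nothing behind them, which should cut that contamination something like a hundredfold. My blunt needle could core those, so I'll also order a conical side-port one, style 5. I can live without resealing if vials wait briefly at 4°C. Suppliers may differ, so I'll put blanks through all seven entries and both vortexes, then compare old and new caps for peaks 74.019 Da apart.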